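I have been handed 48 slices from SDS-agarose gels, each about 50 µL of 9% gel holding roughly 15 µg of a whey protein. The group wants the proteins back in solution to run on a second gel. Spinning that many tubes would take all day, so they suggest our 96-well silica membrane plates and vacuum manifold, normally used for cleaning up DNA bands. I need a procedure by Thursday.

A plate is still silica, and I still have to melt the gel. If I copy the DNA routine, I expect the protein to bind and then mostly stay there, possibly because heating oxidizes it into crosslinked aggregates. So my priority is fresh reductant before any slice gets warm. Putting it in the eluent alone would come too late.

Each slice gets 500 µL of 7.5 M NaI and 200 µL of 3.75 M NaCl, giving 5 M and 1 M for binding. Agarose ends up at 0.6%, safely under the 0.8% where recovery drops. I will add 7.5 µL of β-mercaptoethanol, about 1%, and bring the pH just below 5, which helps these small proteins a little.

Then I will heat only until dissolved, draw the liquid through, and rinse with absolute ethanol, since 70% strips protein. I will elute with 0.1% SDS in 20 mM Tris, pH 8.

The evidence is thin and comes from spin columns, so I will first run known amounts with and without reductant, comparing input, desalted flow-through, rinse and eluate by SDS-PAGE.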